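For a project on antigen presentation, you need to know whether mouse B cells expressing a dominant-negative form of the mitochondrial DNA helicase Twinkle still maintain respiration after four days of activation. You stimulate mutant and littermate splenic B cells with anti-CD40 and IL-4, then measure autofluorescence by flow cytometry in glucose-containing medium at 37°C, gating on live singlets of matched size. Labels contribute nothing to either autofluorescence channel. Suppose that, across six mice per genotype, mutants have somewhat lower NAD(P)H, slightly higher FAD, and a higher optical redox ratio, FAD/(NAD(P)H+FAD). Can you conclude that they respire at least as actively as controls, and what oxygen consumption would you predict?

I am tempted by the usual reading: the respiratory chain oxidizes NADH and flavins, so a more oxidized ratio suggests faster respiration, while a blocked chain should accumulate NADH. Label spillover, dead cells and size are dealt with, and with six mice per genotype I will accept the shift as real. But fluorescence reports how much of each cofactor is sitting in a given state, and that depends on both electron supply and removal.

Electrons from glucose first reach cytosolic NADH. From there they can enter mitochondria through shuttles, or leave the cell in lactate without consuming oxygen. Activated B cells in glucose have that second route wide open. In the matrix, NADH comes largely from the TCA cycle, so reduced substrate entry or a slower cycle could leave less NADH and more oxidized flavin even with little flow to oxygen. The signal also falls if the nucleotide pool shrinks, NADPH is consumed under stress, or less NADH is protein-bound. Fast and slow respiration can therefore give the same ratio.

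What should the chain itself be capable of? Dominant-negative Twinkle impairs mtDNA replication, and four days of activation allow several divisions that dilute both the genomes and existing respiratory complexes. Complexes I, III and IV all require mtDNA-encoded subunits. Spare capacity could cushion a mild depletion, but proliferation works against that. The absence of an NADH rise is weak reassurance, because that expectation comes from acute inhibition with supply intact, whereas these cells have had days to remodel their metabolism. Results differ between labs, though, on whether chronic defects shift the signal opposite to an acute block.

So I cannot conclude that the mutants respire at least as actively, and doing so carries a substantial risk of getting the direction wrong. I would predict lower basal oxygen consumption, a larger deficit in maximal uncoupled respiration, and more lactate production. That prediction rests on the expected mtDNA depletion, whose extent is unmeasured here. Before interpreting antigen presentation, I would measure oxygen consumption directly per live cell, subtracting the residual rate after rotenone and antimycin.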